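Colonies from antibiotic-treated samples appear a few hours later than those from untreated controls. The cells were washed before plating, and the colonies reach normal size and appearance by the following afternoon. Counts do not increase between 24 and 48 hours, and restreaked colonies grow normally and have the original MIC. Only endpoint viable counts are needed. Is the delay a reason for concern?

No, a delay of a few hours is normal after antibiotic exposure. Survivors need time to repair damage and resume division, so their colonies become visible later. Your stable counts from 24 to 48 hours show that you're waiting long enough, and normal regrowth with an unchanged MIC fits a temporary lag.

Keep your protocol, and count treated and control plates at the same fixed time, 24 hours or whenever the following afternoon's colonies are easiest to score beyond that. Note in your methods that counts did not increase by 48 hours, and repeat that check if you change the drug, exposure or strain.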